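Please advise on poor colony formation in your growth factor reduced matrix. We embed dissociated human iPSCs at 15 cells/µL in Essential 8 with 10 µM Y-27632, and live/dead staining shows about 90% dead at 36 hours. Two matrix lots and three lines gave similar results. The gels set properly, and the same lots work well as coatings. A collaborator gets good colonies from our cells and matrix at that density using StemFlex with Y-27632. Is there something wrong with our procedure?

The most likely problem is the medium, as your collaborator succeeds with the same cells, matrix and density. Essential 8 lacks the albumin present in StemFlex and gives sparse, embedded single cells little protection, even with Y-27632. Adding albumin alongside the inhibitor can restore survival, though not in every lab, so check it with your lines. Your results do not suggest faulty matrix.

We suggest splitting one suspension between these conditions, all with 10 µM Y-27632, and repeating the stain at 36 hours:

1. Keep your current conditions as the control.
2. Supplement Essential 8 with 1% human or bovine serum albumin (100 mg per 10 mL, filter-sterilised), in both the cell suspension and overlay. Alternatively, 10% CloneR can replace both albumin and Y-27632.
3. Use StemFlex, which should reproduce your collaborator's result.
4. Seed at 100 to 200 cells/µL in Essential 8, since neighbouring cells support each other. This suits experiments that do not need clonal colonies.

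If albumin or CloneR works, try withdrawing it after 24 hours, keeping it for five days if survival drops. If you choose StemFlex, use it for the first three or four days, then check that established colonies tolerate returning to Essential 8. Keep the inhibitor for at least the first 48 hours.

If StemFlex also fails, borrow your collaborator's Y-27632 to test your stock, then compare handling. Aim for over 90% viability before embedding, pipette gently, minimise time on ice and add warm medium as soon as the gel sets. Should single cells remain difficult, small clumps or overnight aggregates are a dependable fallback.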